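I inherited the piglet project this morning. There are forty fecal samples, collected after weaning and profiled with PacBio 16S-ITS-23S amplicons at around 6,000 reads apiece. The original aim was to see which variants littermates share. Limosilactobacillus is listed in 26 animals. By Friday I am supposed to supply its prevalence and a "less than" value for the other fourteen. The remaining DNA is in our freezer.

My first thought is 3/6,000, or 0.05%. But that limits the genus's share of what survives the workflow, and I am being asked about the piglets. For that I need 3/(N × r), where r is recovery relative to the community. I haven't measured r. If it were 0.005, my ceiling would be 10%, and this kind of profiling really can miss genera that abundant. Tripling my estimate for safety would achieve nothing.

Can I lean on the 26 positives? No, because detection in one animal can coexist with complete dropout in another. Any number will have to come from a second assay.

First, I'll put a mock community through the entire procedure, with pig isolates if possible, and tick off each member. Findings vary among labs, so I need to see how ours behaves. Even a perfect result covers only those strains.

Second, I'll classify the reads as they stood before length filtering and denoising. I'll also inspect unassigned variants and relatives such as Lactobacillus. This cannot reveal DNA that never amplified.

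Third comes the deciding experiment. I'll run genus-targeted qPCR and total bacterial qPCR on the same extracts, including known positives and extraction blanks.

Fourth, I'll mark any of the fourteen that come up clearly above the blanks as sequencing false negatives. For the rest, I'll divide the validated detection limit in 16S copies by that sample's total 16S copies to get a ceiling.

Fifth, if Friday arrives before the qPCR does, I'll leave out the "less than" value and send this: "Limosilactobacillus was present in at least 26 of 40 piglets. It was not detected in fourteen at about 6,000 reads each, but this method can miss it even when abundant."

The littermate comparison can go ahead on the variants we did detect.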